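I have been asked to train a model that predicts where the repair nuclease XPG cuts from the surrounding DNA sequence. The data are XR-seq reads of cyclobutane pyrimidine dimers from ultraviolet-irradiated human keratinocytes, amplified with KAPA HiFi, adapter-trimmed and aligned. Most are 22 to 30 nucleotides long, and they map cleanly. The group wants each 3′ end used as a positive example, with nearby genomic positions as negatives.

What catches my eye is KAPA HiFi combined with labels taken from trimmed ends. That enzyme can amplify fragments that never received a 3′ adapter, apparently because the primer anneals to insert bases resembling the adapter's start. The trimmer deletes those bases, leaving a perfect alignment that stops about three or more nucleotides early. My model could learn the adapter and call it XPG specificity.

So before training, I need the three reference bases past each 3′ end, on the read's strand. For each length, I will divide the fraction matching the adapter's first three bases by the product of their background frequencies. Enrichment that peaks in short reads, around 24 nucleotides and below, would be my warning.

If I see it, I will drop matching reads of every length. A size cutoff won't do, since genuine products share those lengths, and I can't restore ends I don't know.

My negatives need the identical exclusion. Otherwise, the model will learn that XPG avoids that triplet. I will also distrust any surviving preference for the adapter's first two bases.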